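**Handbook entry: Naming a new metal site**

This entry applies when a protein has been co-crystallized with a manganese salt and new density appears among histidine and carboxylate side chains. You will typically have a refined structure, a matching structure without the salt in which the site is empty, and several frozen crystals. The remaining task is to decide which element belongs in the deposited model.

1. **Record fluorescence with a 12 keV beam.** Crystals can contain metals nobody added.
2. **Collect anomalous data across every candidate's edge on one crystal, always including zinc.** Use 6.50/6.60 keV for manganese and 9.60/9.70 keV for zinc. Tighter-binding zinc can dominate a site that requires added manganese and shows a manganese jump.
3. **Normalize site peaks to ordered sulfurs, using common phases and resolution.** Noise differs between datasets.
4. **Report every metal whose signal jumps.** A single-metal assignment remains provisional until adequate data show no jump for competitors.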